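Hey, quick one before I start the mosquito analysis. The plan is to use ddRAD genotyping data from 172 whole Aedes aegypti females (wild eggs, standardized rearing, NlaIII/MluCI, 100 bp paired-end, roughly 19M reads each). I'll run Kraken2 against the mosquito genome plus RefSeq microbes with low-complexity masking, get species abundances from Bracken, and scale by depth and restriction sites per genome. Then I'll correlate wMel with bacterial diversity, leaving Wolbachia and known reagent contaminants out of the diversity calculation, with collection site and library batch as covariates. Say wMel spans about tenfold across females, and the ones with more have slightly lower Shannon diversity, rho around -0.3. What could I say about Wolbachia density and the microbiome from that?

The first thing to weigh is whether incidental ddRAD reads measure Wolbachia fairly. Both enzymes are four-base cutters, so even after size selection you should sample hundreds of loci or more across the roughly 1.3 Mb wMel genome. That genome is nearly identical among females, so fragment bias shifts everyone by about the same factor, and your batch term covers differences in size selection. Misclassification should also be small, since wMel is in RefSeq and you've included the host and masked low-complexity sequence. Neither error could plausibly scramble a tenfold range. Leaving Wolbachia out of Shannon also removes the automatic fall in evenness when one taxon dominates.

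With 172 females, a rho of -0.3 has a rough 95% interval of -0.43 to -0.16, and corresponds to about 9% of the variation in ranks. It doesn't tell you which influences which, or whether host condition affects both.

So you could say that females with higher relative wMel density have modestly lower whole-body bacterial diversity under standardized rearing, after accounting for site and batch.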